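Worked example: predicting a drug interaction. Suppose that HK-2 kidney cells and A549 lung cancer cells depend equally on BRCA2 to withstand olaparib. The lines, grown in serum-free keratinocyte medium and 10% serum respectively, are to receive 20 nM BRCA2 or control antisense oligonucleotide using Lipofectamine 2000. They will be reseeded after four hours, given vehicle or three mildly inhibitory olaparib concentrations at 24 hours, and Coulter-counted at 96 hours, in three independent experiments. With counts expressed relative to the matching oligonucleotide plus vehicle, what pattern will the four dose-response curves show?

The four curves will fall into two pairs. All will start at 100%. The two control-oligonucleotide curves will decline gently as olaparib rises, and the two BRCA2-antisense curves will decline more steeply, showing sensitization in both HK-2 and A549.

Olaparib inhibits PARP and traps it on DNA, creating lesions that stall or collapse replication forks. Cells rely on BRCA2 to protect those forks and repair them by homologous recombination. Lowering BRCA2 therefore makes a mildly inhibitory dose more damaging, and by our assumption this applies equally to both lines. The 24 hours before dosing allow knockdown to develop, and the next 72 hours allow roughly two or three divisions over which differences in cell number accumulate.

Could poor delivery to HK-2 leave its BRCA2 intact and make the treatment look cancer-selective? HK-2 would have to take up much less active oligonucleotide than A549. However, both are adherent, dividing lines that are routinely transfected with short oligonucleotides using lipid reagents. Short oligonucleotides are generally easier to deliver than plasmids, and 20 nM for four hours is an ordinary exposure. Modest differences in knockdown could alter the size of the gap, but there is no good reason to expect it to vanish in HK-2.

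The normalization removes any growth inhibition caused by the oligonucleotide alone. As an illustration, if BRCA2 antisense alone leaves 70% of the cells and olaparib alone leaves 85%, independent effects would leave about 60%. That normalizes back to 85%, on top of the control curve. If the combination instead leaves 35%, it normalizes to 50%, and the gap represents sensitization.

Each line's BRCA2-antisense curve should thus lie below its own control by a broadly similar margin, with no selective sparing of the kidney cells.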